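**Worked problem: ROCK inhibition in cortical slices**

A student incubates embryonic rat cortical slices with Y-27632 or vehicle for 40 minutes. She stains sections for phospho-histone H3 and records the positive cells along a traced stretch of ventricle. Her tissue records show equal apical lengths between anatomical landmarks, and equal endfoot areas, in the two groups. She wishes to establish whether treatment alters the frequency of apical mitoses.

Densities need rescaling when treatment changes the surface itself. Brief nocodazole exposure can thin the wall and extend its apical edge 1.2–1.3-fold, reducing density by about a fifth; treated values are then multiplied by the measured extension. Here, lengths and endfoot areas match, so the standard calculation stands. The student should compute 100 × count / traced length in μm for each embryo and compare the groups directly, with a confidence interval. Because laboratories report mixed tissue responses, check these dimensions in your own preparation too.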